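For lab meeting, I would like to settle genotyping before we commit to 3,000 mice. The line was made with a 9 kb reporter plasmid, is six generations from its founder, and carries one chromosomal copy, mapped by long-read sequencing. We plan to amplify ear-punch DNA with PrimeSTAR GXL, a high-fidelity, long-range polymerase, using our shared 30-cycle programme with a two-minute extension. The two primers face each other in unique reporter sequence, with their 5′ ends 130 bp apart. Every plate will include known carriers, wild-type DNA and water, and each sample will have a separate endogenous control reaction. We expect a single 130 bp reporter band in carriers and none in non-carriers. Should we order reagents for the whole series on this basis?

The thing to ask is whether a mouse without the integrated reporter could give the same 130 bp band. Leftover plasmid would, since it contains the same target. That could matter in a founder, but unintegrated DNA from the original manipulation is not a credible source six generations later, and long reads have placed the copy on a chromosome.

What about the long-range enzyme and generous extension? They might allow larger products across a tandem array, or around a circular template. But you have one integrated copy, and the primers face each other across a short stretch. There is no neighbouring copy to reach, and the 130 bp product should be overwhelmingly favoured. Two minutes is longer than it needs, but that alone is no reason to change a shared programme.

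Could mouse DNA produce a lookalike? The primers lie in unique reporter sequence, and any reproducible off-target product would also appear in your wild-type control. Primer dimers should be smaller and would generally show in the water. Plasmid or old amplicon contaminating the reagents would give a true-sized band, but the negative controls on every plate are there to expose it. Occasional transfer between samples remains possible, as in any genotyping, though nothing here makes it unusually likely at 30 cycles.

Turning it round, could a carrier look negative? A failed or inhibitory ear extract should also fail the endogenous reaction, while a faulty reporter mix would fail on the known carriers. Running the reactions separately avoids competition between them, and such a short target tolerates fragmented DNA well. Founder mosaicism no longer applies after germline transmission, and silencing of the reporter would not remove its DNA.

The assay won't distinguish one reporter allele from two, but you are asking only who carries it. For that question, the plausible alternatives are either excluded by the line's history or detectable with the controls already planned.

I am confident you should see a single 130 bp band in carriers and none in non-carriers. Order the reagents and run the series as written.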